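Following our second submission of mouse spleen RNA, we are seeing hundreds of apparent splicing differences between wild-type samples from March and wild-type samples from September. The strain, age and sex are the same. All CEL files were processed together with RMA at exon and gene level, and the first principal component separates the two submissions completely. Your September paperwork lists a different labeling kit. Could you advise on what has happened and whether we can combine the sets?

The most likely cause is the change of labeling kit. Kits differ in priming, amplification and how they handle ribosomal RNA, so they represent parts of a transcript differently. This shifts individual exons relative to their gene and looks like splicing. Processing the files together with RMA cannot remove these probe-specific effects, so please do not treat these differences as biological.

Whether you can combine the sets depends on the design. If both submissions contain every experimental group, include submission as a term in the model, for example in limma, and check that the effects agree when each is analyzed separately. If September contains wild types and a new group, compare that group only with the September wild types. If a comparison falls entirely across submissions, ComBat or similar correction cannot reliably separate kit from biology. Shared wild types help estimate the shift, but the resulting splicing calls would still need confirmation.

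Two other causes are worth checking. RNA quality may have differed, as spleen is rich in RNases, so compare the electropherograms and extraction methods, ideally looking for RIN values above 7 in both sets. Cell composition could also have changed, which would show as coordinated shifts in erythroid, lymphocyte or interferon-response genes. Hits concentrated at transcript ends or in weak or GC-extreme probesets would point to a technical cause.

The most direct test is to send us three or four retained March RNAs to label with the September kit, alongside a couple of September RNAs. If the March samples then cluster with September, the difference arose in processing. If they remain apart, it lies in the RNA or the animals.

If your key comparison is confounded, the dependable remedy is to relabel those samples together with one kit. Where RNA is limited, test the leading candidates by RT-PCR with primers in the flanking exons. For future submissions, please include controls each time and ask us to match the kit.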